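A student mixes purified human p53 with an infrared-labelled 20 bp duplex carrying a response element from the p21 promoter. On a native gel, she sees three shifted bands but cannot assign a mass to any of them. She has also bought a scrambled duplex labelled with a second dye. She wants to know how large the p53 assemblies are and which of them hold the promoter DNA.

**1. Which experiment gives both answers?**

She should run mildly fixed complexes on a cold SDS gel. She incubates up to 2.5 µg p53 with up to 250 ng DNA in 50 µl for 15 minutes at 25°C, then fixes with fresh 0.025% glutaraldehyde for 20 minutes. She adds SDS buffer without heating, runs a 4–12% MOPS gel at 4°C, scans the dyes and overlays a protein stain.

**2. Won't SDS release all the DNA?**

That seems likely because glutaraldehyde reacts poorly with duplexes, yet short DNA stays with fixed p53. She should expect dye at the tetramer, near 260 kDa, and at further steps of 200–250 kDa. Whether the DNA is bonded or trapped is unknown, as is the fraction retained, so intensities cannot give affinities.

**3. What shows specific binding?**

The promoter duplex should outcompete the scrambled one in a shared reaction and label the higher bands more strongly. Protein stain is insufficient because p53 forms ladders without DNA, and tetramer dye is insufficient because nonspecific DNA appears there too.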